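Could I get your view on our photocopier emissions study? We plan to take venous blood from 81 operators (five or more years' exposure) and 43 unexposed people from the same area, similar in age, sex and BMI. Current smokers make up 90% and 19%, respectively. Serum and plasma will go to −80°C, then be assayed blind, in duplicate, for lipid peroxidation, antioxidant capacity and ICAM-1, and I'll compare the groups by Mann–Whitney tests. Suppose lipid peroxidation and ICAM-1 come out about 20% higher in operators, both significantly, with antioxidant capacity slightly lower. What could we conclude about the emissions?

I start by turning the percentages into people. About 73 of the 81 operators smoke, against 8 of the 43 controls, so smoking is nearly five times as common among operators. The typical operator is a smoker and the typical control is not. Smoking raises lipid peroxidation and soluble ICAM-1 and tends to lower antioxidant defences, which is exactly the pattern supposed.

How large would its effect have to be? If smoking raises a marker by a fraction x, the ratio of group means is roughly (1 + 0.90x)/(1 + 0.19x). That reaches 1.20 when x is about 0.30. As a rough estimate, smokers run 15 to 40% higher for ICAM-1, and lipid peroxidation differences can be as large or larger, depending on the assay. Smoking could therefore account for most or all of the gap. The doses point the same way, since ten cigarettes deliver very roughly 100 mg of particulate matter, while a shift breathing several cubic metres of air at around 100 µg/m³ delivers under 1 mg, although the composition differs.

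Could I adjust for it afterwards? Only about 8 operators are non-smokers, against 35 controls, and the smokers' comparison has only 8 controls. With roughly 30% variation between people, each comparison would carry a 95% margin of over 20 percentage points, or about 16 when combined. That leaves little ability to detect a modest remaining effect, and Mann–Whitney tests on the whole groups make no adjustment at all.

I would conclude that the groups differ, most likely largely because of smoking, and that an effect of emissions is neither shown nor excluded. Before drawing blood, I would recruit never-smokers to both groups or, more practically here, recruit smoking controls matched on cigarettes per day and pack-years. I would check cotinine, standardise time since the last cigarette, and include smoking dose in the analysis.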